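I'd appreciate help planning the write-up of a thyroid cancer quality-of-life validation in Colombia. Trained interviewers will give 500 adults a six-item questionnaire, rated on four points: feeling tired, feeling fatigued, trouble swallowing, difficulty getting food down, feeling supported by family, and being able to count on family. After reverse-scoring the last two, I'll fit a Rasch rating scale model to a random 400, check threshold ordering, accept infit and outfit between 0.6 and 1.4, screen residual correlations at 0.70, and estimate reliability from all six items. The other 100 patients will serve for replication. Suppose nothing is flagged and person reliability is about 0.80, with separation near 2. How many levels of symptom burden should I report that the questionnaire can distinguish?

Let's start with the usual arithmetic. Reliability of 0.80 gives separation G = 2, and (4G + 1)/3 gives three strata. That assumes six independent pieces of evidence at a given level of burden, but we have essentially three questions, each asked twice: tiredness, swallowing and family support.

Would our screen notice? With six items, residual correlations centre near −0.20 under independence, because the person estimate comes from those same items. If paired items shared half their noise, we would see only about +0.33. They must share roughly 80% to reach 0.70, so substantial duplication can pass. Fit statistics can stay near 1 because every item is similarly redundant, and the other 100 patients will reproduce the same duplication.

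Now we can size the inflation, using alpha as a rough stand-in. An alpha of 0.80 implies an average correlation of 0.40 across the 15 item pairings. If the three near-synonymous pairs correlate at a plausible 0.70 to 0.85, the other twelve average only about 0.29 to 0.33. Treating each pair as one item then gives reliability of roughly 0.58 to 0.65, separation of 1.2 to 1.4, and about two strata. We had no margin for three to begin with.

We also have to ask what those strata describe. Family support supplies a third of the score, so two patients with identical symptoms could differ by six points of an 18-point range.

We shouldn't report three levels. We should sum each pair into one seven-category item, refit with a partial credit model, and report that reliability and separation, along with any original residual correlations more than about 0.2 above their average. The likely result is about two levels at best. To call them levels of symptom burden, we need to score support separately and recheck the symptom items, probably adding distinct symptoms.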